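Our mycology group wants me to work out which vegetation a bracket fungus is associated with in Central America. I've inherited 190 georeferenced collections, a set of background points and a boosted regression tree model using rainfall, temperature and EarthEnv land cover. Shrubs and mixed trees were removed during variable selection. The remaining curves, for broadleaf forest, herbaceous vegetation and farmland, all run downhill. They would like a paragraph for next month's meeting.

If it avoids forest, grass and farms, where does it grow? I should remember how these layers were made. Several classifications were merged, so a middling value can reflect either partial cover or conflicting labels. Collections from cloudy ridges that the maps label differently would score modestly in every class. My curves might be describing that confusion.

I need one more raster, C = max(p1, ..., pK), the top class score in each cell. Shrubs and mixed trees must go back in, or confidently mapped shrubland would look uncertain. Every other land class goes in too, and open water stays out. I'll display C next to suitability and see whether collections sit lower than the background points. No fixed value counts as low.

If they do, my paragraph will say that the fungus is associated with uncertainly classified places, with no claim about avoidance or edges. I couldn't say how large any bias is without ground observations. I'll also refit using climate only, then climate plus canopy height, comparing predicted area and overlap as well as AUC. Canopy height isn't guaranteed to do better.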